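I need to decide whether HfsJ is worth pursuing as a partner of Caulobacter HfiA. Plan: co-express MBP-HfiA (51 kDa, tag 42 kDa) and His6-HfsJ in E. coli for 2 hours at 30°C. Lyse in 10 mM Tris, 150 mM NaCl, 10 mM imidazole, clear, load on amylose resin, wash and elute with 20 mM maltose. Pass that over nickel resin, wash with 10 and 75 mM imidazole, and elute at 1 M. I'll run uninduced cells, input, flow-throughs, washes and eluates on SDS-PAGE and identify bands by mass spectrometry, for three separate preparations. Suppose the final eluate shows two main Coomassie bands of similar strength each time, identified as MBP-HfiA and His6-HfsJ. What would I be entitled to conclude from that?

You could conclude that HfiA and HfsJ associate when co-expressed in E. coli, most likely directly, and that HfsJ is worth pursuing.

The strength of the result comes from selecting for each tag in turn. Free His6-HfsJ should wash off the amylose, and free MBP-HfiA should pass through the nickel or come off by 75 mM imidazole. To co-purify independently, each would have to stick to the wrong resin, survive washing and then elute with the other protein, including HfsJ being released by maltose. Background binding can leave traces, but it is very unlikely to give two dominant, similar bands in three preparations. Your flow-throughs and washes will also show where the unpaired proteins went.

Could HfsJ be holding on to MBP, which makes up 42 of the fusion's 51 kDa? Size alone does not make that likely. MBP is a soluble, generally inert carrier, and it would have to grip HfsJ tightly enough to remain with it in comparable amounts through two washed columns. Weak tag stickiness fits that poorly. An MBP-only sample can accompany the follow-up work, but this decision need not wait for it.

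Similar Coomassie intensities indicate roughly similar masses, consistent with a complex containing comparable amounts of each protein, although they do not fix its stoichiometry. No other Caulobacter proteins are present, and an E. coli protein bridging the pair should appear as a third substantial band. Go ahead with HfsJ.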